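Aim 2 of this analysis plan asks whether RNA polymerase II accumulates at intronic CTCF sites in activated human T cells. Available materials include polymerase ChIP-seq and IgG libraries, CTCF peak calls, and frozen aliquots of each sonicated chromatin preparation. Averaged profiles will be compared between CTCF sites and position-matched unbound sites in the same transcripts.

We will sequence the aliquots as input at ChIP depth, because input alone can rise two- to threefold despite flat controls and mappability correction. Using binned ChIP (C) and input (I) counts at test (t) and control (c) sites, we will estimate R = (Ct/It)/(Cc/Ic) and apply Fisher's exact test, calibrated by label shuffling. Values near one will indicate no detectable enrichment beyond input. Higher values can be artifactual, especially at active promoters and highly transcribed genes, so a pausing claim will require excluding an input dip and finding a coincident sense-strand GRO-seq peak.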